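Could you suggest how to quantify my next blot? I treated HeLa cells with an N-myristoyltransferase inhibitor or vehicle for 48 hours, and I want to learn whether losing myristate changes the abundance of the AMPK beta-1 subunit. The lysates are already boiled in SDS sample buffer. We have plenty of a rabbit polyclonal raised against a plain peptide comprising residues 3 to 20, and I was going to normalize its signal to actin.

A quick analysis could report that the inhibitor raises beta-1 abundance when it only makes the protein detectable. Your vehicle band may be faint or absent, because sera like yours can miss myristoylated protein even when it is denatured and the immunogen excludes Gly2. Measure abundance with an antibody against a distant beta-1 epitope, normalized to actin. Since the effect is documented for only one serum, also run dilutions with both antibodies. If treatment raises the ratio of peptide-serum signal to distant-epitope signal within the linear range, yours probably favors unmodified protein.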